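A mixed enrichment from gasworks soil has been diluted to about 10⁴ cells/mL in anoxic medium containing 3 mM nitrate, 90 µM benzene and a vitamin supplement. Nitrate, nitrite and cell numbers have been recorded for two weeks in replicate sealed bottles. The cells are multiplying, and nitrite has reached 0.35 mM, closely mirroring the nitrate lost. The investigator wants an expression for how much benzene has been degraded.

Begin with where the electrons go. Let N be nitrate consumed and P be nitrite accumulated. Stopping at nitrite takes two electrons, and continuing to nitrogen gas takes five in total. Assuming denitrification, electrons accepted are E = 2P + 5(N − P).

Now consider their sources. If B is benzene consumed, f is the fraction respired and D is the contribution from other donors, then E = 30fB + D. Hence B = (E − D)/(30f).

This reduces to P/15, or P/10 with f near two thirds, only when D is zero and N equals P. After heavy dilution, however, non-degraders can grow first, making D nearly all of E. The present nitrite therefore probably represents little or no benzene. When degradation begins, P tends to lag behind N, so even background-corrected nitrite understates B.

Obtain D from benzene-free bottles, and locate where each plot of P against N bends below unit slope. Establish B by gas chromatography against uninoculated controls, using the equation as a cross-check. Vitamins are a likely but unproven source of D, which vitamin-free bottles can test.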